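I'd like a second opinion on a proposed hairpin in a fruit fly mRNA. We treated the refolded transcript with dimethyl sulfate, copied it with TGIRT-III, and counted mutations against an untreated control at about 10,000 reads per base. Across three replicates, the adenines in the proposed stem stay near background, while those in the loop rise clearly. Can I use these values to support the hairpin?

Your reagent is dimethyl sulfate, which methylates the pairing face of exposed adenines, and TGIRT-III readily records that modification as a mutation. Misleadingly weak adenine signal is a concern when this enzyme reads NAI adducts, which sit on the ribose. Sharing the enzyme does not give your experiment that problem. Go ahead with the usual analysis: subtract the untreated rates, normalize the A and C reactivities, and use them as folding constraints. Protected stem adenines beside reactive loop adenines are good support for your hairpin.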